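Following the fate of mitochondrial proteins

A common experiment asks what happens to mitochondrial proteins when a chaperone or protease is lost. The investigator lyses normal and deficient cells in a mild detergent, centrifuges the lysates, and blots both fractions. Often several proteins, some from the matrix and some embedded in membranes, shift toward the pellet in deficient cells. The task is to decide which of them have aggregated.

Such a pellet can hold both resistant aggregates and material that disperses easily. The distinction matters most for integral membrane proteins, whose apparent aggregation may largely vanish on sonication while matrix aggregates persist.

Prepare lysates at matched concentrations, reserve some input, and divide each in two. Sonicate one part in its detergent before centrifugation, initially with eight 5-second pulses on ice. Choose a power that extracts SOD2 and VDAC but leaves a known aggregate insoluble. Centrifuge both parts at 20,000 × g for 10–20 minutes at 4°C. After two PBS washes, dissolve the pellets in the starting volume of buffered 8 M urea with 1% SDS. Blot equal volumes, verify recovery against input, and determine pellet/(pellet + supernatant).

An increase that resists sonication supports aggregation. One that disappears indicates sonication-sensitive material, which could be loose aggregates or incompletely extracted membrane. Without the comparison, only reduced extractability can be claimed. Few proteins have been examined this way, so each new target needs its own paired measurement.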